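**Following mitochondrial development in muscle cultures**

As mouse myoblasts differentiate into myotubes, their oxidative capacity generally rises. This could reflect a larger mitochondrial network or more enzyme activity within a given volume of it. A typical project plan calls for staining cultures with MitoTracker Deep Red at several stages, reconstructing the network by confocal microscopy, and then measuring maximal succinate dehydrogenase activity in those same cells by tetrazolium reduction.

A marker applied before an enzyme assay must be shown to leave that enzyme undisturbed. In human airway smooth muscle, routine MitoTracker Green loading can suppress succinate dehydrogenase activity, and the suppression survives both thorough washing and the use of an artificial electron carrier. Evidence is sparse, and it does not establish what Deep Red does in mouse cells. Reproducible kinetics cannot settle the matter, because a partly inhibited enzyme can also give steady rates.

Matrix-targeted GFP is the better starting choice, having no apparent effect on activity in airway cells. At each stage, prepare GFP-labelled and unlabelled sister cultures, plus a dyed culture if Deep Red is still wanted. Image as planned, assay 20–30 cells from each, and accept a label only if its rates match the unlabelled ones. Then divide each cell's background-corrected rate by the share of its volume occupied by mitochondria.

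Keep one marker for the whole time course. GFP tends to report more mitochondrial volume than MitoTracker, so switching could mimic growth. Where myotubes transduce poorly, take volumes from dyed dishes and activities from undyed dishes, and report population averages only.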